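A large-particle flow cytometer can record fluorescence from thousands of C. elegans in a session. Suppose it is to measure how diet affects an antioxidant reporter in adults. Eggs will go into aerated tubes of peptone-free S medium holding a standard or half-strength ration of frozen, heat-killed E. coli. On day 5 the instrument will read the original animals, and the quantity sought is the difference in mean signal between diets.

Subtracting one tube's mean from the other is the usual analysis, but it assumes that both tubes contain adults. Halving an adequate heat-killed ration in liquid can arrest larvae as dauers, while live food allows far deeper cuts. The support is informal culture experience, with HT115(DE3) as the killed food, so assume no wider margin for other strains.

Let F and H be the mean adult signals on full and half rations, D the dauer signal, and p the fraction arrested on half food. The half-ration tube averages (1 − p)H + pD, so:

Measured difference = (H − F) + p(D − H).

Only the first term is wanted. Reading more worms doesn't shrink the second, so the design must make p zero. Restricting from hatching is acceptable only after trial eggs have matured on that reduced ration and batch. Restricting adults removes the term directly, because they cannot enter dauer.

Therefore grow all the eggs on a proven full ration, confirm adulthood near 72 hours, wash and split the worms between rations, and read them on day 5.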